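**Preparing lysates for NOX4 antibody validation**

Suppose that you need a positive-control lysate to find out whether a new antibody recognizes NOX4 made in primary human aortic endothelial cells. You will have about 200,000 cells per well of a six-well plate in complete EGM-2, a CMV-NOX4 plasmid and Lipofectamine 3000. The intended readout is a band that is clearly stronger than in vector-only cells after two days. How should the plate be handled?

Culture the cells with 5 µM MRT67307 from the start of transfection until the next day. Expect about a four- to fivefold increase in plasmid-encoded protein. Without it, overexpression in these cells is so slight that a good antibody could look useless.

1. For each well, complex 0.5 µg plasmid, which matches the starting dose of 2.5 µg per million cells.
2. Bring the medium to 5 µM MRT67307, then add the complexes straight away. An earlier preincubation cannot replace the steps below.
3. Four hours later, rinse and **replace the inhibitor along with the EGM-2, again at 5 µM**. If drug exposure stops when the complexes come off, the entire advantage is lost.
4. Near the 24-hour mark, wash and switch to inhibitor-free medium. The protein keeps being expressed, and a second day of dosing adds nothing.
5. Give the vector-only wells every one of these drug additions and washes, so that any change in endogenous NOX4 affects both lanes.
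6. Prepare lysates at 48 hours and run them side by side to judge the antibody.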